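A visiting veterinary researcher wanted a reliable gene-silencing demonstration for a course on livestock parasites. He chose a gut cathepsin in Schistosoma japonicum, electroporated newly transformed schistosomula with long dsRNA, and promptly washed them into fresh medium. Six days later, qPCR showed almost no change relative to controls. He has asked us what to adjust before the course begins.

Most people would raise the voltage, but I would first remove the wash. In newly transformed S. mansoni, long dsRNA works chiefly through prolonged soaking, probably because it is eaten. Soaking gives upwards of 75% knockdown in gut and tegument, while pulsed, washed worms manage 0–15% and roughly half, respectively.

Findings are mixed across laboratories and may not carry over to S. japonicum. He should therefore compare six days in 30 µg/ml dsRNA against pulsing then soaking, pulsing then washing, and pulsing before adding dsRNA, each with an irrelevant-dsRNA control.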